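A plant pathologist would naturally assume that a good resistance gene must bring the overall disease score well down. Yet a gene can sharply reduce virus and yellowing while the leaves go on curling. The curling holds the score up, and the protection looks slight.

Clinicians meet something similar in the Canadian FRAX calculator, which records previous fractures as yes or no. Someone with an old, clinically diagnosed spinal fracture shares a category with someone who once broke a wrist, and the spinal patient's risk comes out too low. In both fields, lumping things together mutes what is true of only one.

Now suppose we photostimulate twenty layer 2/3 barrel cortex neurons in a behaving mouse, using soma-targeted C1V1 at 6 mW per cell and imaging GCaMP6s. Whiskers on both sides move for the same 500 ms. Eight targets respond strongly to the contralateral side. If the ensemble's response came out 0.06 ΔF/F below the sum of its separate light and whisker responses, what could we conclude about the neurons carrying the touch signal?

Our ensemble is another composite score. Unaffected cells would prop it up as curling does, while affected cells would lose their distinctiveness as the spinal patients do. Eight cells losing nothing and twelve losing 0.10 give exactly 0.06. We could announce that touch-coding neurons are suppressed when they have lost nothing.

And that is the split to expect here, although its mechanism is unknown. Well-driven neurons sum about linearly, while untuned and ipsilateral-preferring neurons bear a shortfall near 0.1. So establish each cell's responsiveness and side preference on separate trials, and compute the shortfall within each class. For your eight driven cells, predict the full sum, without that 0.06 deduction.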